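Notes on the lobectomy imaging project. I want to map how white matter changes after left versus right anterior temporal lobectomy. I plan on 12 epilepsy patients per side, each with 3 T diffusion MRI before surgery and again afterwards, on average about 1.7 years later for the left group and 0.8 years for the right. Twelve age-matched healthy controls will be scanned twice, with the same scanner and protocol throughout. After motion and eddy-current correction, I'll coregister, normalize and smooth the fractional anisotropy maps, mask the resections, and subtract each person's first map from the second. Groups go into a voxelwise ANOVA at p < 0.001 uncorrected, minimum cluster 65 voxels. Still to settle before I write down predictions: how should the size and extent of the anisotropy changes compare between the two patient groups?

My first concern is that side is tied to follow-up time, about 20 months versus 10. Would that give the left group twice the change? Degeneration of severed tracts lowers anisotropy within weeks, with most of the fall occurring over roughly the first several months. Both groups should be on the flatter part of that curve. Ageing adds roughly half a percent or less over the extra year, against perhaps ten percent or more in cut tracts. Timing shouldn't dominate those losses, although it could matter for subtle, slower changes.

I also wonder about resection size, since surgeons often remove less on the language-dominant side. That could favour larger right-sided changes, but both operations interrupt essentially the same pathways.

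I would predict broadly comparable, mirror-image changes, dominated by ipsilateral decreases in the uncinate, inferior longitudinal and inferior fronto-occipital fasciculi, fornix and parahippocampal cingulum. I wouldn't predict twice the size or extent on the left. With twelve per group, similar effects can yield quite different thresholded clusters, so I would compare effect sizes directly in homologous tracts, checking interval and resection volume. I couldn't confidently attribute a modest remaining difference to hemisphere.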